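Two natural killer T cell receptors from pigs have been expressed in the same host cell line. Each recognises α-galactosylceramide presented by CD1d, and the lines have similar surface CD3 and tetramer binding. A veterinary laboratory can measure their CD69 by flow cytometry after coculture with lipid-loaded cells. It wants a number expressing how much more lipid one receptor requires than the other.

Measure CD69 at about 4 hours, across a lipid titration. The reason follows from how the marker accumulates.

As a simplified model, let a given dose drive CD69 towards a ceiling M at a rate k that reflects signalling strength. The signal above background is then

R(t) = M × (1 − exp(−kt)).

While kt is small, R is approximately Mkt, so the ratio of the two lines' signals approximates the ratio of their rates. When kt is large, both signals approach M and their ratio approaches one. An overnight reading can therefore erase a difference that the same dose reveals earlier.

Because k need not be proportional to dose, a signal ratio is not a sensitivity ratio. Instead, find the doses giving equal early CD69 intensity, and divide the weaker receptor's dose by the stronger receptor's. Check that anti-CD3 responses match at that same time, since the host cell also affects k.

The model does not fix the best hour, and four is only lightly tested. Sample at 2, 4, 6 and 20 hours, choosing a time when the stronger response is detectable and still growing.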